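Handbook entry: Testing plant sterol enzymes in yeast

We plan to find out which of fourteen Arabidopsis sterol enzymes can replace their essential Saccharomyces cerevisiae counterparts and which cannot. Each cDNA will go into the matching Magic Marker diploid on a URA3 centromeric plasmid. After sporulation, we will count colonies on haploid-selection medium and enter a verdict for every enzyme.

The usual practice is to record bare plates as failures, but with some constructs this plating misses about a third of real rescues, including partial and native-gene rescue. Labs differ in this, so check our strains.

1. Transform ordinary heterozygous deletion strains separately with a few negative cDNAs, empty vector and the native gene. The controls define failure and full rescue.
2. Sporulate, dissect tetrads on nonselective medium and wait a week, so that wild-type and slow spores can grow. Empty vector should leave at most two survivors per tetrad.
3. Replica-plate onto YPD with G418 and onto 5-FOA. Growth on G418 shows the deletion, and failure on 5-FOA shows plasmid dependence. Together they establish rescue, even in small or third colonies.
4. In parallel, repeat the Magic Marker plating with both controls, also trying more cells and longer incubation, to learn whether plating can suffice.
5. If plating matches tetrads and native controls pass, screen that way and dissect important negatives. Otherwise, dissect every negative.
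6. Enter a dissected construct as negative only when both controls behave and many wild-type spores inherit it, yet no deletion spores are rescued.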